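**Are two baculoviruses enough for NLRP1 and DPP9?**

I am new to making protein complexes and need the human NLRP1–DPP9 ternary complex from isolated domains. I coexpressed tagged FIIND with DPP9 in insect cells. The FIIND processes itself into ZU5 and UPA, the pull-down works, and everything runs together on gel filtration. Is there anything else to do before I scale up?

**Best answer:** Add a third virus that makes UPA by itself. The complex contains a whole FIIND plus an extra UPA, whose N-terminus sits in DPP9's active site. Your ZU5 and UPA separate on a denaturing gel, but in solution they remain one very stable particle. Cells free UPA by degrading the N-terminal part of NLRP1, so improving cleavage will not help.

What you have is probably a weak FIIND–DPP9 pair (Kd about 2–4 µM). It passes both of your tests, then comes apart during SEC–MALS, leaving DPP9 dimer and a little FIIND.

Fuse SUMO directly to UPA at residue 1213, so the host's proteases generate the correct end. Coinfect with DPP9 and cleavable GST–FIIND, preferably the largely monomeric M1184V variant. Capture on glutathione, cut off the tag, and gel filter, avoiding the void and oligomers. Then run SEC–MALS at 0.5–1 mg/ml and fit the two overlapping peaks individually. You want about 250–265 kDa in front, against 190–200 kDa for DPP9 alone.

Not every lab sees the same behavior, so run your current preparation alongside as a check.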